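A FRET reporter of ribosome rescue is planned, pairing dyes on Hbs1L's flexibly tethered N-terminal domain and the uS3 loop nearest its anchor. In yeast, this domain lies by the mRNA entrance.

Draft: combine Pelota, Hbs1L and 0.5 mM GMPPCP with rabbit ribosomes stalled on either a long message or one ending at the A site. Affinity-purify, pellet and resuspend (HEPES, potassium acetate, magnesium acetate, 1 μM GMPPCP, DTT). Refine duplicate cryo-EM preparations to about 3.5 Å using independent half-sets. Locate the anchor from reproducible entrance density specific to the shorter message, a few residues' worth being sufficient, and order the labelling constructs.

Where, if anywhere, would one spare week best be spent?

Assigning density by comparing two maps works when the samples differ in the presence of the thing being located. Here both contain full-length Hbs1L, and what differs is the message. The long one runs through the entrance channel, while the one ending at the A site leaves it vacant. Density specific to the shorter message could therefore be Hbs1L sensing that vacancy, but it could also be a ribosomal protein segment, from uS3 or eS30 for example, settling into the free space, or a copurifying protein that binds empty channels. The yeast position makes Hbs1L plausible without establishing that the mammalian domain docks there, or that it docks only on short messages.

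Ordinarily, a 3.5 Å map settles identity through a recognizable fold, a long run of side chains, or continuity with a known chain. A few residues at the end of a flexible tether offer none of these. Duplicate preparations and independent half-sets guard well against noise and overfitting, but a rearranged ribosomal loop would reproduce just as faithfully as a real anchor. The risk is that the uS3 dye gets positioned beside a feature unrelated to Hbs1L, which would emerge only after the labour of making labelled ribosomes.

The drop to 1 μM GMPPCP is less worrying. The complex forms at 0.5 mM, nucleotide should exchange slowly from the ribosome-bound GTPase, and loss of the factor would be evident from missing density for its core. That does not need the week.

Spend it on one more short-message sample, made with Hbs1L lacking the N-terminal domain but retaining the GTPase body and any purification tag. Compare it with the full-length maps at matched resolution, using particles with clear Pelota and Hbs1L core density so that failed binding cannot mimic loss of the anchor. If the entrance feature disappears, the assignment is well supported and you can order the constructs. If it persists, it is not that domain, and you should hold the order rather than choose a uS3 loop from it.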